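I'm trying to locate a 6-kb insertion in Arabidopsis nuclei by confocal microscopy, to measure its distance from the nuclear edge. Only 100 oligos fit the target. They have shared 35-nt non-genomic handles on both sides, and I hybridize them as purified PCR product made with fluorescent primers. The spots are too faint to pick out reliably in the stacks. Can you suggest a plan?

Add four secondary oligos, matching both handles and both reverse complements. Your two PCR strands each bind the target and expose different handles, so two secondaries would fill only half the sites. Make them 33-mers, excluding the two target-adjacent bases, with the primer fluorophore at either end. Denature them alongside your unseparated probe and hybridize once, overnight at 37°C. Expect brighter spots despite some pairing between secondaries. The support comes from limited work on chromosome spreads, so verify four against two in your nuclei with unchanged confocal settings.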